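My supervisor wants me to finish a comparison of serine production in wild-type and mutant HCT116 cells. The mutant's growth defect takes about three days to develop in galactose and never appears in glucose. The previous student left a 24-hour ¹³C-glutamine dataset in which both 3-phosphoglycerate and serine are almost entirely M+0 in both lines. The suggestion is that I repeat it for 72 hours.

Even the wild-type 3-phosphoglycerate is nearly unlabeled, so these data cannot reveal a block below it, and longer glutamine labeling is unlikely to help much. I need glucose, given too briefly to undo three days of adaptation. On day three I will spike [U-¹³C₆]glucose into the spent galactose medium and quench 10 and 30 minutes later. Once I see ample, equal precursor labeling, I can read lower M+3 fractions in phosphoserine and serine as impaired synthesis. A negative result would still leave open a defect that glucose corrects within minutes.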